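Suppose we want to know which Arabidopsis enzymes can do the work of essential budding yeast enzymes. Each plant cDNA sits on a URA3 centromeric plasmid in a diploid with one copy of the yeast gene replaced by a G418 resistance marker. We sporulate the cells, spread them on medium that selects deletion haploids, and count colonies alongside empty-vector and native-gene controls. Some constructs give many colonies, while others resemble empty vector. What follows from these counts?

Begin with where colonies come from:

Observed colonies = background + (plasmid-bearing deletion spores × chance of forming a visible colony).

A clear, plasmid-dependent excess over empty vector therefore supports rescue. However, a small second term disappears into variation in the first, so a lack of excess cannot exclude rescue. A good native control shows only that a large second term is detectable. Plating can miss around a third of true replacements and can even miss native genes, so weak rescue may not be the whole explanation.

To escape background, we must follow individual spores. Hence we dissect tetrads for every negative or doubtful construct, with both controls, expecting this to involve half the genes or more. Nonselective medium lets us score all four spores, and about a week of growth lets slow ones appear.

Meiosis supplies the scoring rule. Each tetrad contains two wild-type and two deletion spores, so empty vector permits at most two survivors. Rescue permits more, but the plasmid misses some spores, so a third survivor counts without a fourth. Replica-plating establishes its identity. G418 resistance shows the deletion, growth without uracil shows the plasmid, and failure on 5-FOA shows dependence on it.

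Meiosis also supplies the stopping rule. The plasmid is inherited independently of the deletion, so:

Deletion spores that received plasmid ≈ wild-type spores carrying plasmid.

Start with twenty tetrads and continue until the right side reaches about fifteen.

If rescued spores recur, the gene complements, and it does so partially if their colonies are consistently smaller than with the native gene. If none appear and the native gene rescues, it does not complement, although expression, localization, or codons could be responsible. If native rescue fails in tetrads or empty-vector deletion spores live, our premises fail and the gene is unresolved.

Record the two assays in separate columns. Evidence on the miss rate is limited and mixed between laboratories, so check it for plant genes by comparing those columns. Dissect a few positives too, since their reliability is little tested.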